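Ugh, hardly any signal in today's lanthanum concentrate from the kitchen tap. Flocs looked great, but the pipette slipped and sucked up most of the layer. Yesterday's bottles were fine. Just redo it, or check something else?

Just redo it. The cells are in the floc, so removing most of that layer removed most of your sample. With good flocs today and normal results yesterday, there's no reason to suspect the reagents or change the method.

If you still have what you pipetted off in a clean container, you can spin it down at about 3,000-4,000 g for 10 minutes and process the pellet. That's worth doing if today's time point matters, but mark it as a rescued sample. If it went into shared waste, take a fresh bottle, using the same flushing time and volume as yesterday.

A few things make that step more forgiving:

- Let the floc settle fully, with the bottle already where you'll work on it, so you don't stir it up by moving it.
- Draw from just under the surface and follow the level down, with the tip against the wall and the pipette controller on slow.
- Stop with 50-100 mL left and centrifuge the rest, since a pellet is much easier to avoid than a loose layer.
- Collect the supernatant in a clean bottle until you're done. Then another slip only means putting it back and letting it settle again.

Log today's result as a handling loss and leave it out of any averages. Don't try to scale it up, because you can't know what fraction remained.

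Only if the repeat is also low with the floc intact would I look further. In that case, run one of yesterday's good samples alongside it to check the assay, and try the new one at 1:10 to check for inhibition.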